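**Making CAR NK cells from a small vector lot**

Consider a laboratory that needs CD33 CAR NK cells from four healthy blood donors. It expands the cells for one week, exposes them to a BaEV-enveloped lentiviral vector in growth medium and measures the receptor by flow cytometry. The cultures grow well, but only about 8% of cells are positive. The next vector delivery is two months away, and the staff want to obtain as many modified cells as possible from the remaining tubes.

The most useful variable to change is the viscosity of the medium. Growth medium measures about 0.8 centipoise (cP), whereas transduction is best near 3 cP and declines in thicker mixtures. Reaching that optimum with methylcellulose gives around a fivefold gain for a CAR, and up to about eightfold for a reporter, without evident harm. Additional vector brings diminishing returns. Commercial enhancers are less effective alone and redundant in combination.

Begin with the envelope. NK cells carry abundant BaEV receptors but little of the VSV-G receptor, and thickening does little for VSV-G vectors. Determine the titre on NK cells themselves, as HEK293T cells make BaEV stocks look weaker than they are.

Next, calibrate the polymer, because grades differ and viscosity is not proportional to concentration. Dissolve methylcellulose of about 56 kDa at 3% in basal medium. Run water and dilutions spanning 0.1–0.8% through a capillary viscometer at 37°C, and apply this relation:

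Viscosity (cP) ≈ 0.69 × sample time / water time.

Plot log viscosity against concentration and read off the concentration for 3 cP. Multiply it by the final volume and divide by the stock concentration to obtain the stock volume. If the curve indicated 0.45%, for example, a 200 µL well would need 30 µL, leaving 170 µL for everything else, including cells and vector.

Seed 100,000 expanded cells per well of a 96-well plate in this mixture, with IL-2 at 100 U/mL. Wash with warm medium after 24 hours and continue culturing. A second day of exposure offers no advantage.

The evidence covers few donors and does not extend to clinical manufacture, so verify the result locally. Split each donor's cells among plain medium and several viscosities near the optimum, then reduce the vector dose to rule out saturation. Assess viability, percentage positive and total live positive cells around day nine, because transferred protein exaggerates earlier readings. Confirm killing of targets. If nothing improves, examine receptor expression and remeasure the complete mixture's viscosity.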